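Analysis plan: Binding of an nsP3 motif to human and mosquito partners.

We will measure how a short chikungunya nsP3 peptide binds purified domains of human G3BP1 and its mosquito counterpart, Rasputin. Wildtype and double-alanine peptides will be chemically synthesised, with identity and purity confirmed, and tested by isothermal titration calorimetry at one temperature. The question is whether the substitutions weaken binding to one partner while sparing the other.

Apparent tolerance in one host can mislead in replicon assays, where RNA copying lets wildtype genomes displace a mutant. These titrations use synthetic peptides and contain nothing that replicates, so retained binding belongs to the altered peptide.

We will subtract heats of dilution, fit dissociation constants from independent titrations, and divide the mutant constant by the wildtype constant for each partner. Binding too weak to fit will be given as a limit. We will compare those ratios, with their uncertainties, and report a clear difference as a partner-specific effect on binding.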